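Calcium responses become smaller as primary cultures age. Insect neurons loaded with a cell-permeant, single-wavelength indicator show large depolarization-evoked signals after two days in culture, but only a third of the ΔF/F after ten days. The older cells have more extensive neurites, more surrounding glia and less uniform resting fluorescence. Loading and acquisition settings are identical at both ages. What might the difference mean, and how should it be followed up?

I'd suspect the measurement before concluding that calcium entry has fallen. Dye in glia or organelles adds unresponsive fluorescence to F, shrinking ΔF/F, and identical loading conditions don't guarantee identical loading. Compare both ages in this order:

1. Examine background-subtracted F and ΔF separately in tight somatic regions. Preserved ΔF with higher F suggests contaminating fluorescence. Try confocal sectioning, or shorter, cooler loading if the dye is punctate.
2. Calibrate with ionomycin in EGTA, then high calcium, or use Fura-2. Raised resting calcium in ageing cells also reduces ΔF/F.
3. Run a KCl concentration series with fast perfusion, measuring neurites too, since glia can slow access and channels can redistribute.

If the difference survives across independent cultures, measure calcium current density by voltage clamp. Unchanged currents with smaller, slower transients would suggest increased buffering.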